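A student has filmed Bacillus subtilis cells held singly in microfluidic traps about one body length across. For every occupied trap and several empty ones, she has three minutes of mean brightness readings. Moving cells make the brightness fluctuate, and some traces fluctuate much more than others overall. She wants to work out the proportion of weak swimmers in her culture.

Consider how one trace arises. A confined swimmer can alternate between a quiet state with variance a² and an active state with variance b². If it is quiet for a fraction q of the recording, and mean brightness is unchanged, then

total variance ≈ qa² + (1 − q)b².

A low overall score can therefore come from a capable swimmer that happened to have a large q. Counting low scorers overstates weak swimmers in every replicate.

We need q itself, which requires resolving time. Compute M(t) = SD(window)/SD(empty trap) using standard deviations in sliding 5-second windows. Pool values with cells weighted equally. If two modes appear, fit two Gaussians and take their weighted crossing as the threshold. Each cell's q is its share of windows below it.

Mean q measures time spent slow. Only cells with q near one stay slow, so report their proportion, alongside fast cells (q near zero) and switchers.

A long spell can fill a recording. If that proportion keeps dropping as longer portions are analyzed, it is an upper bound.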